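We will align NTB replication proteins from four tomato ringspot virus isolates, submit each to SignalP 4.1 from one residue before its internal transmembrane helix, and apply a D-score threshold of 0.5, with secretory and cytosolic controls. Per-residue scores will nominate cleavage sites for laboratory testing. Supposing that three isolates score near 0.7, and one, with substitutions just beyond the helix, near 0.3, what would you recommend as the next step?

Your truncation does more than expose the helix to the software. It presents an internal segment as an N-terminal signal peptide with almost no leading region, so moving the start could shift the scores. However, all four sequences are cut at the same aligned position, and the odd isolate differs just where signal peptidase reads its substrate. Truncation is unlikely to create a gap of 0.4 by itself, and rerunning with a few earlier starts will check that quickly.

The threshold also turns a measure of resemblance to signal peptides into an apparent yes or no for cleavage. Your controls do not calibrate it for internal helices, so 0.3 could still accompany slow cleavage or use of another site. That matters only if you discard the isolate or declare it uncleaved.

I would proceed to laboratory testing with all four. Translate constructs retaining the native sequence around the helix, with and without microsomes, over a time course. Test the nominated sites by placing bulky residues at −1 and −3, and confirm the enzyme with a signal peptidase inhibitor. If the low scorer is cleaved differently, swap its substitutions with those of a high scorer to locate the cause.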